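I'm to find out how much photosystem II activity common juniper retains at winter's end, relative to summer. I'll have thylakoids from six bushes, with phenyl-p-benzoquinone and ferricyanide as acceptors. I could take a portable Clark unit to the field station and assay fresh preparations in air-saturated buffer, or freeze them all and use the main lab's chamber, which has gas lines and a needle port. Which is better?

Freshness appeals, but either way I'll be dividing one balance of gains and losses by another. Such a ratio represents the gains only if the losses are negligible or proportional to them. A loss that grows just when the gain shrinks makes the contrast look much too large.

Oxygen could be lost that way here. Scots pine thylakoids consume it in the light even with these acceptors, enough to reverse early-spring traces in air, and dark subtraction can't help. I don't know that juniper does, but it's another overwintering conifer. If so, the field measurements would understate what it retains, and I'd have no means there of finding out.

I'll choose the main lab, freezing every preparation alike, because pine needs an oxygen-free start and juniper may too. With 250 µM quinone and 500 µM ferricyanide in the chamber, I'll bubble nitrogen to zero, add thylakoids in darkness, and bubble to zero again, allowing about 8–10 seconds. I'll shut off the gas, seal without bubbles and illuminate for a minute. Each season also gets matched aliquots in air. If the pairs agree, air is adequate. If air gives lower or reversed traces, I'll calculate the ratio from the purged runs' early net slopes.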